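Dear colleague,

A blank Western blot lane after sugar removal is easily mistaken for lost protein. Yet the protein can be entirely present. The enzyme PNGase F alters the amino acid that carried each sugar, which is possibly why some antibodies directed at that spot stop binding.

A normal sequence can be just as deceptive. A cattle mycoplasma often carries a second version of an antibiotic's target gene, too different for standard primers, so mutations linked to reduced susceptibility go unread. In both cases the target has a form that the test was never shown to detect. That brings me to your project.

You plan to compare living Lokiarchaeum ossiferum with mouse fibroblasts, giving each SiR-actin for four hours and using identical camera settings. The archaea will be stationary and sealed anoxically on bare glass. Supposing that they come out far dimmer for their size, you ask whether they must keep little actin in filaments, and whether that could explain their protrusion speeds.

Your comparison assumes that equal amounts of two distant actins shine equally. But the mouse protein is your reference gene, and the archaeal one is the copy that may go unread. You would report a shortage of filaments on evidence no better than that blank lane.

In fact SiR-actin, like FastAct_X, hardly labels this archaeon, however well it serves in fibroblasts. Affinity is probably responsible, though entry into the cell could also differ.

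Please use original FastAct at 1:1,000 for at least three hours. It reveals actin in bodies and moving protrusions, but treat that as a map, without comparing amounts between species. It also appears to halve protrusion growth speed, so get your speeds from phase-contrast movies of unstained cells from the same bottle.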